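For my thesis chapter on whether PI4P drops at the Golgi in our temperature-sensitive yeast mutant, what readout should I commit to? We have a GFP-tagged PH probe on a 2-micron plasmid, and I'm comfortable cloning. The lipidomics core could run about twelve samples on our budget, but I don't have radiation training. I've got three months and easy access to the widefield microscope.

I would commit to live widefield imaging of the probe's Golgi-to-cytosol ratio, using an independent red Golgi marker. Whole-cell lipidomics can't separate Golgi PI4P from the large plasma membrane pool.

- Spend the first month integrating the probe at single copy under a moderate promoter, because 2-micron copy number varies widely. Tag Sec7 with mCherry so you can find the Golgi even when the probe leaves.
- Image log-phase wild type and mutant at 25°C and after 15, 30 and 60 minutes at the restrictive temperature, usually 37°C. Keep the stage warm, since PI4P can recover during mounting.
- Include pik1-83 as a positive control for Golgi PI4P loss.
- Segment on Sec7, subtract background and measure about 100 cells per condition in three independent experiments, using experiment means for statistics.

Check which PH domain you have. FAPP1 and Osh1 probes also depend on Arf1, so confirm the main result with P4C from SidC, cloned in parallel. If integration stalls, a CEN plasmid is a reasonable substitute.

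Lipidomics is worthwhile as support only if the core routinely measures phosphoinositides and separates PI4P from PI3P. In that case, use your twelve samples for two strains at two temperatures in triplicate. Radiolabeling also measures whole-cell levels, so I wouldn't spend your three months training for it.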